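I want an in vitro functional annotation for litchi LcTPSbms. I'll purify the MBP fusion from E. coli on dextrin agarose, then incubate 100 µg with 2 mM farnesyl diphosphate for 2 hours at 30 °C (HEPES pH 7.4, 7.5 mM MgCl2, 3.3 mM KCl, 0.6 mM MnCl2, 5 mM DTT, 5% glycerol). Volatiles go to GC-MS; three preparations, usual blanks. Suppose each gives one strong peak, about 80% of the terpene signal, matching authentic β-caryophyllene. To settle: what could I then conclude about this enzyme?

GC-MS responds to volatile molecules through their retention times and fragmentation patterns, regardless of what made them. The question is therefore whether anything else in the tube could produce a dominant β-caryophyllene peak.

Farnesyl diphosphate does break down slowly in the presence of divalent metals, especially manganese, and co-purified E. coli phosphatases could hydrolyse it. At 2 mM substrate, even slight conversion could be visible. However, these routes give mainly farnesol, nerolidol and farnesenes. Making β-caryophyllene requires controlled closure of fused four- and nine-membered rings, which buffer will not accomplish selectively. MBP has no cyclase activity, and laboratory E. coli has no caryophyllene synthase. To change the conclusion, background would have to supply most of the terpene signal as this one bicyclic hydrocarbon, which is implausible. If the litchi protein were inactive, the chromatogram would show little beyond acyclic products, and the blanks would reveal any carryover from the standard.

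The instrument could also disguise a product, since some sesquiterpenes rearrange in a hot inlet. The familiar case is germacrene A becoming β-elemene, but β-caryophyllene is not a typical product of such rearrangements and survives ordinary GC well. Agreement with the authentic standard in both retention time and spectrum is therefore good identification.

With clean blanks, the result would establish that LcTPSbms is an active sesquiterpene synthase that converts farnesyl diphosphate mainly to β-caryophyllene in vitro, justifying its annotation as a β-caryophyllene synthase. The 80% figure describes its share of the detected terpene signal under these conditions. Activity on other substrates and the enzyme's contribution to litchi aroma remain separate questions, and neither is needed for this annotation.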